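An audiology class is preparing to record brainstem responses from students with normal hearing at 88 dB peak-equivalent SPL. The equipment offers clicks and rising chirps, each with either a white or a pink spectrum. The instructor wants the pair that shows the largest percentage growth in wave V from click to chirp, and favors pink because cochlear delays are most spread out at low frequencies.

Choose white. Besides realigning cochlear contributions, a loud chirp shrinks the basal ones. Intense low frequencies also excite the base, and the chirp probably separates this drive from the base's own frequencies, whereas a click delivers them together. A pink spectrum deepens that loss, to perhaps a third, without raising the percentage gain at the apex, so even wave V benefits less. The evidence is limited, so check by subtracting responses recorded in successive highpass maskers and computing 100 × (chirp − click)/click for each band. Negative basal values reveal the loss.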